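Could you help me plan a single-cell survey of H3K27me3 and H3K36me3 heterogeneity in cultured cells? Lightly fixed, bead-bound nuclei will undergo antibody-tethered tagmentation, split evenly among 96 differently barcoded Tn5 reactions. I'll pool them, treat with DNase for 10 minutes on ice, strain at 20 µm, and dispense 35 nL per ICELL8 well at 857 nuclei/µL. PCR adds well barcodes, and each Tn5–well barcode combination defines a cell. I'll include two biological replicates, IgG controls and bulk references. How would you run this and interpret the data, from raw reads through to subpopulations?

Let's check the loading first: 35 nL at 857 nuclei/µL gives 30 nuclei per well, sharing 96 barcodes. At 0.31 nuclei per barcode, Poisson statistics make about 15% of our apparent cells mixtures. These could resemble intermediate subpopulations, and would recur in both replicates. Sparse profiles make them hard to filter out.

DNase can also enter permeabilised nuclei and destroy tagged fragments. Ice limits that, but we should compare yields with and without it. And since the Tn5 barcode identifies the split, we need separate aliquots or additional identifiers to distinguish the marks.

So we dilute to roughly 170–290 nuclei/µL, giving 6–10 per well and about 3–5% collisions, and measure the actual rate with a human–mouse mixture. We then demultiplex by both barcodes, trim, align, deduplicate within cells, and filter on unique fragments and enrichment, flagging unusually high counts. After checking aggregates against bulk and IgG, we count in roughly 20–50 kb bins, apply TF-IDF and SVD, drop depth-correlated components, and cluster. We accept subpopulations that reproduce, have distinctive loci, and aren't explained by depth, barcode, cell cycle or synthetic doublets. At the original loading, we couldn't trust intermediate clusters.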